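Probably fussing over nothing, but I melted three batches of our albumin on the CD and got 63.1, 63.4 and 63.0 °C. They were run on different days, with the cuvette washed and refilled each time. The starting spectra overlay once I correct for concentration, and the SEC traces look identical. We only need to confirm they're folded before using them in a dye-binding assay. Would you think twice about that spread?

I wouldn't. A range of 0.4 °C is ordinary repeatability for CD melts run on different days, and small differences in temperature equilibration or baseline fitting can easily account for it. With overlaying spectra and identical SEC traces as well, you have good evidence that all three batches are folded and comparable. Record the melting temperature as 63.2 ± 0.2 °C (mean and standard deviation) and go ahead with the assay.

Use unheated material, since albumin melts are largely irreversible, and match the batches by A280 so that concentration differences don't look like binding differences. Note the buffer, protein concentration and ramp rate too, because the apparent melting temperature depends on them and you'll want the same conditions when checking the next batch.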